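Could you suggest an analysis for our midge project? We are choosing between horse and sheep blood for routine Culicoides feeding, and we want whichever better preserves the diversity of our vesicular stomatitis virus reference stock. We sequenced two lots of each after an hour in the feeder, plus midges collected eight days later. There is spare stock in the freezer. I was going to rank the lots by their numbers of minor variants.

Counting minor variants is the usual comparison, but it could reward the blood that damages RNA most. Some batches may oxidize guanine, creating rare G>U calls that pass ordinary filters and multiply the count.

Before ranking, sequence the spare stock without blood and call variants in each sample at equal depth, keeping rare calls. Split them into all twelve substitutions in genome orientation, with G>U and C>A separate. Your virus is negative-sense, so check your reference's orientation. Calculate each X>Y rate as Y bases at consensus X sites divided by total depth there.

Now compare lots, stock and midges, and plot calls by position. Scattered G>U enriched only in blood suggests damage, while an excess everywhere implicates something shared.

If a lot is affected, use the stock as your baseline and score recovery of its variants. Recalculate counts and diversity in every sample with and without G>U to see whether the ranking holds.

This precaution rests on sparse mosquito data, and oxidation is unproven. If your spectra look alike, no correction is needed.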